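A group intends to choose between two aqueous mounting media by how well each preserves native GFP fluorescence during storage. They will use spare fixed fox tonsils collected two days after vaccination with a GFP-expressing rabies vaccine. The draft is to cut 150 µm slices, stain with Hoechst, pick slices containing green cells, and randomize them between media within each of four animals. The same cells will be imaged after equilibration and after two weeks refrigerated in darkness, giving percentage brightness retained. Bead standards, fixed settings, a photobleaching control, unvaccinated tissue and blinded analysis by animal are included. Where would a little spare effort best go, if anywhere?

Fixed tonsil can glow green without any GFP, so the first concern is whether the selected cells carry the signal of interest. Stable autofluorescence could make either medium look protective. Unvaccinated tissue is already included, however, and shows what endogenous fluorescence looks like at the same settings. It also gives a reference for any green signal arising from Hoechst after ultraviolet exposure. Antibody staining would add little, since it detects GFP protein whether or not that protein still fluoresces.

Could patchy infection bias the comparison? Two days after vaccination, positive cells may be clustered and differ greatly in brightness. But slices are chosen for containing them before randomization, both media are represented within each animal, and every cell is compared with its own starting value. Uneven expression therefore has no systematic route into one group.

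What about the thickness? At 150 µm, media with different refractive indices could give different brightness at depth, and penetration takes time. That would matter if raw intensities were compared or the baseline were taken immediately after mounting. Here the baseline follows equilibration, so a steady optical difference largely cancels in the percentage retained. The same applies to an immediate effect of pH on GFP. Slower changes caused by a medium are part of the storage performance the group wants to judge.

Instrument drift over the fortnight is covered by the beads, and loss caused by imaging is covered by the photobleaching control. Hoechst provides landmarks for finding the same cells again. Blinded analysis by animal avoids treating many neighbouring cells as independent replicates.

Four animals may not resolve a small difference, but a consistent, large one is what would make the choice of medium important. If the two look similar, choosing on cost or convenience is reasonable for storage of this length.

None of these concerns leaves a gap worth the extra work. The group should run the comparison as drafted.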